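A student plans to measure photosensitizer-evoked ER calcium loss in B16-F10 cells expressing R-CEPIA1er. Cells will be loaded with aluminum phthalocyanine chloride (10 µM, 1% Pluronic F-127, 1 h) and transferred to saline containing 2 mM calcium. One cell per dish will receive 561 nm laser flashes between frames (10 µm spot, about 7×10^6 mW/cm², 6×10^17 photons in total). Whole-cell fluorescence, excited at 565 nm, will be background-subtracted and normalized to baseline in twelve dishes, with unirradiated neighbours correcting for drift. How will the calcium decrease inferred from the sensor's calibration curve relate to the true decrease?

The calibration curve assumes that the number of working sensor molecules stays constant, so the question is what a sensor molecule experiences during the flashes. R-CEPIA1er absorbs maximally very near 561 nm. Aluminum phthalocyanine absorbs weakly there, since its strong band lies around 670 to 680 nm. The stimulus therefore excites the reporter very efficiently.

A 10 µm spot covers about 8×10^-7 cm², giving a fluence near 8×10^23 photons/cm², delivered over roughly 40 seconds of total exposure. With an absorption cross-section of roughly 10^-16 cm², a sensor in the spot would be excited about a million times per second, or nearly 10^8 times overall. Red fluorescent proteins typically survive roughly 10^4 to 10^6 excitations. Molecules in the beam should thus bleach within about a second of accumulated exposure, and the dose would have to be orders of magnitude lower to avoid this.

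The spot covers only part of the cell, but the ER lumen is continuous. Between flashes, intact sensor diffuses in and is bleached in turn, draining fluorescence from the whole cell. Flashing between frames keeps laser light out of the images but does not prevent this loss. Unirradiated neighbours never receive the dose, so they cannot correct for it. Real calcium release may also occur through residual photosensitizer excitation or direct photodamage, but its signal will be superimposed on the bleaching.

The inferred calcium decrease will therefore overestimate the true decrease, probably greatly, and could suggest near-complete emptying even if calcium barely changes. The student should stimulate near 670 nm, where the sensor barely absorbs, and retitrate the dose from a much lower level. Identically irradiated cells without phthalocyanine would reveal direct light effects. Comparing calcium-saturated fluorescence after permeabilization with that of unirradiated cells, each relative to its own baseline, would reveal sensor loss, including any caused by singlet oxygen.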